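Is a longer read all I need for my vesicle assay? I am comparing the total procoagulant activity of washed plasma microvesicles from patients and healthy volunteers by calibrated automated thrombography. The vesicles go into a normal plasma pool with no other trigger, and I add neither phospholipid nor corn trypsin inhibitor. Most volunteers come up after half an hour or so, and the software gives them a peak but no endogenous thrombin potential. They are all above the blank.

A longer read will not cure the poor repeatability of such late curves. Your vesicles are a weak trigger, and tissue factor pathway inhibitor (TFPI) in the pool is holding them back. Being above the blank does not make them measurable. Unfinished curves give inflated peaks because the alpha-2-macroglobulin correction is missing, and discarding them removes the bottom of your range.

Block TFPI. Incubate the thawed pool with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, starting at 100 µg/mL and titrating against weak samples and blanks. Use the treated plasma for all samples and calibrators, and keep omitting both additives.

You also need a pool that stays quiet without vesicles. Draw it into low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, and discard the first tube. The evidence on tubes is less direct than that on blockade, so test your own: treated blanks should stay flat for 90 minutes while volunteer curves finish. Then rank samples by peak, remembering that you are measuring vesicles with a natural brake removed.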